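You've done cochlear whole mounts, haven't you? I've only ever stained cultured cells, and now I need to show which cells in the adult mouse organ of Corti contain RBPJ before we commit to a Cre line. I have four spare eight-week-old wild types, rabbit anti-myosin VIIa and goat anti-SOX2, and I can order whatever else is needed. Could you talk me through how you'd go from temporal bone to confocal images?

I haven't worked at a bench, but I'd use lightly fixed, decalcified whole mounts. The catch is that the commonly used antibody for total RBPJ, D10A4, is rabbit, like your myosin VIIa. I'd order it with a mouse anti-myosin VIIa, keep your goat SOX2, and get three cross-adsorbed donkey secondaries. Rat anti-RBPJ clone T6709 would avoid the clash, but it can miss RBPJ in cells with little Notch activity. That may not hold in cochlea, so check it against D10A4 if you try it.

Remove the temporal bones into cold PBS, take out the stapes, open the round window and make a small hole at the apex. Gently flush with 4% PFA, then immerse for about two hours at room temperature. Wash and decalcify in 120 mM EDTA, pH 7.4, rocking for two to three days with daily changes, until the bone is soft.

Under a dissecting scope, use fine forceps and spring scissors to separate the apical, middle and basal turns. Trim off the lateral wall, then remove Reissner's and tectorial membranes. Hold each piece by its modiolar side, and devote your first mouse to practice, because outer hair cells tear away easily, especially at the base.

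Block floating pieces for an hour in 5% donkey serum with 0.5% Triton. Incubate in primaries for one or two nights at 4°C, starting around 1:200. Wash three times, add secondaries at 1:500 for two hours, then add DAPI and wash again. Mount with hair cells facing the coverslip. Collect sequential stacks at 40x or 63x in 0.5 to 1 µm steps, continuing through the SOX2-positive supporting cell nuclei beneath the hair cells.

Include a piece without RBPJ primary, and knockout tissue if you can borrow some. If RBPJ is weak, try citrate retrieval on a spare piece, and reserve two cochleae for cryosections in case dissection or penetration defeats you. RBPJ is widely expressed, so staining won't establish active Notch signaling. Check your eventual Cre with a reporter at the intended induction age.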